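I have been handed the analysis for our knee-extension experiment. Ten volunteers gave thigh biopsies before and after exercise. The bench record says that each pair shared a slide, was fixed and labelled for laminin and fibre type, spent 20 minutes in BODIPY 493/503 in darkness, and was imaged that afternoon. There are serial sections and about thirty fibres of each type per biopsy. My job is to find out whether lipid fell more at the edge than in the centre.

The usual approach is to compare stained area at the edge and centre and read the difference as lipid use, which goes wrong if the dye favours one region. That is the worry with Oil Red O, which misses droplets and can make a general loss look peripheral. These sections were stained with BODIPY, though, so that source of distortion is absent. I have no reason to restain, and I can run the ordinary analysis.

1. I will copy the acquisition settings into the methods, including the 488 nm excitation and the emission window. Shared slides and same-day imaging already take care of staining batches and storage.
2. I will trace fibres from the laminin signal and sort them by type, since the types may use different amounts of lipid.
3. I will split each fibre into a centre and a 2 µm band, then repeat at 5 µm to see whether width matters.
4. With one threshold throughout, I will calculate 100 × stained area / region area. I will also extract droplet density and size, to see how any loss came about.
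5. Thirty fibres per type is comfortably above the starting minimum of 13. I will use them all and check by repeated subsampling that the means have settled.
6. I will match fibres across the serial sections and calculate 100 × SD / mean. A change needs to exceed that variation before I make much of it.
7. I will test the region-by-time interaction for each fibre type, keeping measurements grouped by volunteer.

If the edge loses more, I will report greater peripheral depletion. If both regions fall without a clear interaction, I will report that, with confidence intervals. I will name the dye, as no stain is proven free of bias, but these images suit the question and I can start outlining fibres today.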